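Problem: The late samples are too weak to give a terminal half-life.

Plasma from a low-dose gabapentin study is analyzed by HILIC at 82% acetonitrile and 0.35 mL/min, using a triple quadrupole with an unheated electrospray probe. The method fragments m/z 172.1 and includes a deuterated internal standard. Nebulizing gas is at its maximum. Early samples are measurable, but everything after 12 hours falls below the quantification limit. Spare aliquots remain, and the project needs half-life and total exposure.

Check the precursor before fitting a truncated curve. With an unheated probe and this much acetonitrile, high nebulizing gas and fast LC flow can move nearly all of an amine's signal into [M+ACN+H]⁺. Total signal can rise while your transition fades.

1. Inject a standard through the column in full scan, looking at m/z 172 and 213.
2. Lower the gas and LC flow separately, recording both absolute intensities.
3. Strengthen drying, but do not count on declustering to restore 172.
4. If 213 still dominates, fragment it. Choose products of the drug's skeleton, since acetonitrile loss is less selective.
5. Fix the source settings and calibrate on area ratios to the internal standard's adduct.
6. Extend calibration down to the late concentrations, requiring accuracy within ±20% and CV at most 20% at the lowest level.

A severalfold lower limit is possible, but evidence across amines is thin, so keep 172 if it performs better in plasma. Confirm that both precursors give matching early concentrations, then reassay the spare aliquots and fit the terminal phase.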